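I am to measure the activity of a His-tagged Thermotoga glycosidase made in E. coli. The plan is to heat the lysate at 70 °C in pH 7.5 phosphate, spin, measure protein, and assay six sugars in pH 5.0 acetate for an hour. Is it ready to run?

I would be measuring the enzyme in one solution and relying on it in another. A protein that stays dissolved through one treatment can still drop out under the next, after anyone has stopped looking. Here the drop to pH 5.0 could leave less working enzyme than I calculate, and I would discard usable sugars.

For this glycosidase that is only a suspicion. Limited evidence shows that an archaeal geranylgeranyl reductase largely precipitates at pH 5.5 after heat enrichment, though not after affinity purification. The cause is unproven.

So I need a pilot first. I'll hold an aliquot for an hour at the assay's pH, concentration and temperature, spin it, compare pellet and supernatant by SDS-PAGE, and test a known substrate. If it fails, I'll purify unheated lysate on cobalt resin, elute at pH 7.4, acidify only when assembling reactions, and repeat the check.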